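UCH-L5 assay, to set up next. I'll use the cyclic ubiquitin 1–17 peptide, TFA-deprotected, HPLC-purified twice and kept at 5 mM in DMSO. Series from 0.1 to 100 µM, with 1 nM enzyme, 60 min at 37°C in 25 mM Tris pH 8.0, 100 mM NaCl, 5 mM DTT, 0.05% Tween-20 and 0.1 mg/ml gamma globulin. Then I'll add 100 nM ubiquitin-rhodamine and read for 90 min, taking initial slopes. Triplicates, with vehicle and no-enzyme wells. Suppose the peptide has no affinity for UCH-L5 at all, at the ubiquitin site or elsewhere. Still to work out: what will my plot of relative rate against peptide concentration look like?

With binding ruled out, any trend would have to come from something added with the peptide or from its physical behaviour. The first candidate is trifluoroacetate. This peptide should carry roughly two to four counterions, giving about 0.2 to 0.4 mM at your top dose. Even if all of that were free acid, 25 mM Tris would shift by only a few hundredths of a pH unit. You would need several millimolar acid to matter, which is implausible for a twice-purified, dried peptide.

The stock also brings DMSO, reaching 2% at 100 µM and 0.2% at 10 µM. Two percent could shift the rate modestly, but it cancels if every well, including the vehicle, contains the same amount. Without that matching, you might see a small deviation at the top one or two points.

Aggregation is worth considering because this ubiquitin segment forms a fairly hydrophobic hairpin, and the top dose is a 100,000-fold excess over enzyme. However, 0.05% Tween-20 suppresses colloidal inhibition, and the gamma globulin, at roughly 0.7 µM, outnumbers the enzyme about 700-fold as a competitor for nonspecific surfaces. Substantial enzyme loss is therefore unlikely. The sequence also has no chromophore that would absorb rhodamine's excitation or emission light.

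I expect a flat line at a relative rate of about 1 from 0.1 to 100 µM, within ordinary well-to-well scatter, with no IC50 to fit. Keep DMSO at 2% throughout and take slopes from the early linear portion, since the 100 nM substrate may be appreciably consumed over 90 minutes. Any activity lost during the preincubation will also be lost in the vehicle wells and will normalise out.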